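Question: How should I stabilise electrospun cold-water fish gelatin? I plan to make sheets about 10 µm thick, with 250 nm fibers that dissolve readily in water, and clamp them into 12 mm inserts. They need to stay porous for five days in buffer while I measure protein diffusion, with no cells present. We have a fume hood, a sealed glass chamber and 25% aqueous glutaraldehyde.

Best answer: Aldehyde toxicity to cells is the usual objection, but you won't be growing any.

I'd think instead about the water that comes with your fixative. When a treatment arrives with something that softens its target, the structure can sag before it sets, and the treatment then preserves the damage. Even the vapor over your solution is very humid. Ordinary gelatin fibers can swell and merge in it, and I suspect yours would too. You would then record slow diffusion through a partly sealed sheet and take it for a property of the mesh.

Try spinning the gelatin onto a much thicker mat of polyvinylpyrrolidone (PVP) fibers and crosslinking both together. The PVP collapses into a film. You might expect that to flood the pores, but ordinary gelatin keeps its shape and diameter on top, probably because the PVP takes up the moisture.

Lay down about 175 µm from 10% w/v PVP (1.3 MDa) in ethanol, add your gelatin, and store the stack in a desiccator. Start with 90 minutes over the 25% solution at room temperature, in the closed chamber in the hood. Clamp the stack while dry, then immerse it to dissolve the backing, quench for four hours in 2 M glycine, and wash.

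Since your gelatin may behave differently, include an unbacked sheet, soak a spare for five days, and measure about 100 fibers by electron microscopy before and after crosslinking. If the backing works for you, they should be distinct and no thicker.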